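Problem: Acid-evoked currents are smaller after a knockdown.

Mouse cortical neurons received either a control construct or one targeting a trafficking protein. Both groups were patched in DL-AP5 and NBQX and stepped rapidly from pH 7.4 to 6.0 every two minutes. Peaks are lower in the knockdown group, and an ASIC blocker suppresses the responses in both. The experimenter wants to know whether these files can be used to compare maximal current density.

Assessment: They can. The choice of AP5 becomes a problem when ASIC1a is only partly activated, at around pH 6.6 to 7.2. There, the L-isomer in the racemate increases the current, and pure D-AP5 is needed. These steps go to pH 6.0, where the ASIC1a peak is saturated and that enhancement disappears. The antagonist therefore does not explain the difference, and there is no reason to repeat the recordings with another one.

Action: Carry out the standard comparison.

1. Apply the same leak and series resistance criteria to both groups, since large currents can produce voltage errors.
2. Measure each peak relative to the baseline just before the step, using equivalent sweeps from every cell.
3. Divide by membrane capacitance to obtain pA/pF, which accounts for differences in cell size.
4. Compare the groups, allowing for cells that came from the same culture preparation.

Interpretation: If the reduction survives normalization, report a lower peak ASIC current density at pH 6.0. Surface labeling can then test whether fewer channels reach the membrane.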